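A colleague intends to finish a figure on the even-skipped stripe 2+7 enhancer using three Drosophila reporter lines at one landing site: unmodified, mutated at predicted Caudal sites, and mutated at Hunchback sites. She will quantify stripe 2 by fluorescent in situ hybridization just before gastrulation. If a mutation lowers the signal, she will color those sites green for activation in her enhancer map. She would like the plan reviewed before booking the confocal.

The map would show two activators and conceal Hunchback's ability to silence stripe 2. Caudal-site mutations erase that stripe and Hunchback-site mutations dim it slightly, but together they let it return, because the sequences at the Caudal sites normally block Hunchback repression.

She needs a fourth line carrying both mutations at the same landing site. Blocking is the right reading if losing Hunchback sites rescues the Caudal-site mutant yet fails to brighten the intact enhancer, whereas an ordinary repressor could explain rescue alone. Have her image all four before choosing colors.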